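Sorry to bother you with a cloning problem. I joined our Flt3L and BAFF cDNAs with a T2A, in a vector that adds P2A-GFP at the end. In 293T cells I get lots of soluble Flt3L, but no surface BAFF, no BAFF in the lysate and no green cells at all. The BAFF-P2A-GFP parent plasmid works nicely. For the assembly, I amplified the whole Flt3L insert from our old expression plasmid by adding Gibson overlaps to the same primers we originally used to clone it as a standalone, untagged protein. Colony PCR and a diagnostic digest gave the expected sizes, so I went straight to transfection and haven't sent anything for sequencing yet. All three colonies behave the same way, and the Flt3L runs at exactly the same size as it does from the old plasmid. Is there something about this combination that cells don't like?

You have almost certainly carried over the Flt3L stop codon. The reverse primer for a standalone, untagged protein would normally include one, and adding Gibson overlaps would preserve it just ahead of the T2A. Ribosomes then make normal Flt3L and stop before reaching BAFF or GFP. Nothing in these results suggests the cells dislike the combination.

The protein size supports this, since T2A should leave about 2 kDa extra on Flt3L, although that clue only applies to a secreted form, because shedding of full-length Flt3L would remove the tail. All three colonies would inherit the same primer sequence, and neither colony PCR nor a digest would reveal three extra bases.

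You can check today by looking at the reverse primer on your order sheet. Reverse complement it and translate through the junction. If it anneals downstream of the coding region, check the template in between too. Send one clone for whole-plasmid sequencing, which will also catch the less likely alternative, a frameshift at the junction.

To fix either, order a reverse primer that joins the last Flt3L amino acid codon directly, in frame, to the T2A overlap, and repeat the assembly. Deleting the stop from an existing clone by site-directed mutagenesis is equally good. Before ordering, translate the whole planned insert on screen and confirm one continuous reading frame from the Flt3L start to the end of GFP. Sequence the new clone, then transfect it beside the BAFF-P2A-GFP parent. Green cells within a day or two will tell you that translation now runs through.

If your Flt3L is the secreted form, I'd also build BAFF-T2A-Flt3L-P2A-GFP while you're recloning, with no internal stops. BAFF is a type II membrane protein, and placing one after a secreted protein and a 2A can nearly abolish surface display while secretion looks normal. That's uncertain for BAFF, so compare both orders by staining intact cells.

Expect that GFP and BAFF may be somewhat weaker than from the parent, as downstream positions often are. BAFF is also shed by furin, so check the medium if surface staining looks modest. If the corrected construct gives too little, cotransfecting your two working plasmids will keep the experiment moving. Keep the current clone too, since once sequenced it makes a handy Flt3L-only control.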